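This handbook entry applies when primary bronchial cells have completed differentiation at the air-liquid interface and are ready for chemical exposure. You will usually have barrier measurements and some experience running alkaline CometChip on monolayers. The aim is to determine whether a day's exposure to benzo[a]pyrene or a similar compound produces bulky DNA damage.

1. Start with 0.25 mM hydroxyurea and 2.5 µM cytarabine in basal medium for 24 hours. These inhibitors preserve repair intermediates as measurable breaks. The fourfold stronger monolayer recipe raises damage in differentiated controls and obscures responses.
2. Bracket that choice with 0, 0.125, 0.5 and 1 mM hydroxyurea, maintaining a 100:1 ratio to cytarabine. Supporting evidence is narrow, so repeat whenever donor, medium or timing changes.
3. Test every level with vehicle and about 0.57 µg/cm² apical benzo[a]pyrene, because 0.23 µg/cm² or less may go undetected.
4. Dissociate and load cells promptly, since waiting at room temperature adds background.
5. Accept a nontoxic level that reveals damage with controls no higher than 20–30% tail DNA. This preserves room for a dose response.
6. Run 0.04–1.14 µg/cm² with and without inhibitors. Use separate vehicle controls, because the baselines differ.
7. Check lactate dehydrogenase release and barrier resistance, as the highest dose can be cytotoxic with inhibitors.
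8. Report inhibitor-dependent damage as evidence of excision repair, since it cannot identify the adduct.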